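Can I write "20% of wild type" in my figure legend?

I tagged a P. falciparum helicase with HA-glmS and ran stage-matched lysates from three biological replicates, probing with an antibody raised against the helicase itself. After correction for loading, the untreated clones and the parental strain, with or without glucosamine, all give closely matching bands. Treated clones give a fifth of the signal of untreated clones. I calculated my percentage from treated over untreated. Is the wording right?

A hasty rejection of your percentage would discard a sound measurement. Treated over untreated misstates the fraction of wild type when inserting the cassette has already shifted expression, something anti-HA alone cannot detect. Your antibody recognises the helicase in both strains, however, and your untreated clones match the parent.

Your baseline ratio is therefore about one, and the residual is 1 × 0.20 = 0.20. Keep the usual within-line calculation, write "about 20% of wild type", and give the uncertainty across replicates. Include the parental lanes in the figure.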